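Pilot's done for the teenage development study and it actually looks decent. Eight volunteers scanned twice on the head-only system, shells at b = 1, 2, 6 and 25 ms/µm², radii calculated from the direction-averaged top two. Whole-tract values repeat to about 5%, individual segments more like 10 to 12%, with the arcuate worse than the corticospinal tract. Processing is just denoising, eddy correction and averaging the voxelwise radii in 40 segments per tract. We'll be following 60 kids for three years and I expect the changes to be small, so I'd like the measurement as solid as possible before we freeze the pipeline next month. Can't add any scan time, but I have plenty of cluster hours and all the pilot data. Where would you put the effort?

I'd put most effort into averaging the signals before calculating the radius. The fit is nonlinear, so averaging noisy voxelwise radii adds both bias and scatter. In order, I would:

1. Average each shell's normalized signal within a segment and fit once, downweighting voxels contaminated by gray matter or CSF.

2. Correct the noise floor, which inflates the b = 25 signal and lowers radii. Use complex denoising if you saved phase, or otherwise Rician correction with a noise map from the raw low shells.

3. Correct b-values for gradient nonlinearity, which matters on a head-only system because head position changes between visits.

4. Add Gibbs, drift and susceptibility correction where your data allow, plus outlier replacement and within-volume motion correction. Check that the top two shells align.

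5. Define segments once in an unbiased within-person template, and try 10 instead of 40. The arcuate may benefit most, as its segments are harder to match.

6. Check the model, since repeatable radii can still be biased. In coherent corticospinal segments, refit using spherical variance (SV, the norm of the second-order harmonics), replacing √b·mean with b^(3/2)·SV/(2bD∥ − 3). Estimate parallel diffusivity D∥ from b ≤ 6. The two radii should agree. If simulated noise and plausible diffusivities can't explain an offset, report both as effective radii. Glial processes may inflate both, so developmental changes needn't be axonal.

Test each processing change on the pilot, judging within-person variation alongside ICC so you don't reward mere smoothing. With eight people, trust only gains that are consistent across tracts.

Keep whole tracts as the primary outcome. If your 5% is a within-person standard deviation, 60 children give 80% power for a mean change of about 2.6%. Start saving phase data now, since it costs no scan time.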